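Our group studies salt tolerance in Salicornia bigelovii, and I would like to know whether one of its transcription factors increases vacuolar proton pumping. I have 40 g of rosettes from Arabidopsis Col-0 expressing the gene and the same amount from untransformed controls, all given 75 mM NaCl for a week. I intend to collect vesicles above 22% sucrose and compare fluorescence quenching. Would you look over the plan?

Go ahead with the 22% cushion. A deeper cut becomes a concern with membranes from Salicornia shoots, whose tonoplast is estimated to band at 26–31% sucrose, or from similar halophytes whose densities are unknown. Your gene comes from Salicornia, but your membranes come from Arabidopsis, where the light cut is well established.

1. Homogenize the rosettes in your normal cold, buffered osmotic medium with protease inhibitors. Process both genotypes side by side with identical EDTA and magnesium, since these affect where endoplasmic reticulum bands.
2. Filter the homogenate and clear it at about 10,000 × g for 15 minutes. Pellet microsomes from the supernatant at 100,000 × g for about 45 minutes.
3. Resuspend gently in a buffer lighter than the cushion, layer over 22% (w/w) sucrose, and spin at 100,000 × g for two hours at 4°C.
4. Lift off the band on top of the cushion, dilute it, pellet it and resuspend it in your vesicle buffer. Avoid carbonate and urea, because you need intact vesicles with functional pumps.
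5. Measure protein and do the routine purity blot against the starting microsomes. Look for enrichment of V-ATPase and depletion of P-type H⁺-ATPase and PsbA, with similarly low contamination in both genotypes.
6. Add equal amounts of protein to assay buffer containing ACMA or quinacrine, start with MgATP, and record the initial quench rate. Run a bafilomycin control to identify the V-ATPase contribution, and finish with ammonium chloride to show that the signal reflects a pH gradient.
7. Compare bafilomycin-sensitive initial rates per milligram, using a protein amount within the assay's linear range.

Repeat with separately grown batches and, if available, independent transgenic lines, so that a difference can be attributed to the gene.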